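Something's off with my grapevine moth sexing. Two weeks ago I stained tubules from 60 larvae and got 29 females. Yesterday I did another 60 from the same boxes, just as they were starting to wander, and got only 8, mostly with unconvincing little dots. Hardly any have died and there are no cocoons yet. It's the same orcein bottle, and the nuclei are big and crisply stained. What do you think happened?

My best bet is that the W body has become harder to see with age. In Lobesia botrana females it is clear in third instars but tiny or absent in the highly polyploid nuclei of fifth instars, which fits your big, crisp nuclei with little dots. With so few deaths and no cocoons, the females should still be there. Count yesterday's larvae with a consistent dot as female and the rest as undetermined, since even a well-stained negative needn't be male.

Dissect another 20 wanderers and sex them first by their gonads, looking for paired testes dorsally in the fifth abdominal segment. Score their tubules blind, staining younger larvae alongside if you have any. If about half lack testes but show only dots or nothing, it's the stage. If most have testes, you probably picked the early developers, which tend to be male, so sample throughout the boxes.

For future batches, stain around the third instar or sex wanderers by testes.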